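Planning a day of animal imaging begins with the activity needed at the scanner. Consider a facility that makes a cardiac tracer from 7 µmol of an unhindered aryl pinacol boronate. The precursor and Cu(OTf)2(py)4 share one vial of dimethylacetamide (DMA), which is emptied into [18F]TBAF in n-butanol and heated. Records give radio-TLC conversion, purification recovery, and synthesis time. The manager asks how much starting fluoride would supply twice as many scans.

Settle the conversion before scaling the fluoride order. The shared vial denies copper any time alone with fluoride, which can halve conversion at this loading. Simply doubling the order could mean handling much more radioactivity than necessary.

Put the reagents in separate vials. Dissolve fluoride, dried with little base, in 200 µL n-butanol and stir it with 7 µmol copper complex in 100 µL DMA for 5 minutes at room temperature. Follow with the boronate in 300 µL DMA and heat at 110 °C for 10–15 minutes. Because the gain is not established across substrates, verify it against the old sequence in replicate. Select the heating time t, in minutes, that maximizes conversion × 2^(−t/109.7).

Use the new conversion in the following equation:

Starting activity = required activity / [conversion × recovery × 2^(−T/109.7)].

Here conversion and recovery are decay-corrected fractions, recovery covers all handling losses, and T is the total minutes until injection, including the stir. Sum over the injections. Before imaging, confirm identity by HPLC co-injection and check separation from the protodeboronated arene with an authentic standard.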